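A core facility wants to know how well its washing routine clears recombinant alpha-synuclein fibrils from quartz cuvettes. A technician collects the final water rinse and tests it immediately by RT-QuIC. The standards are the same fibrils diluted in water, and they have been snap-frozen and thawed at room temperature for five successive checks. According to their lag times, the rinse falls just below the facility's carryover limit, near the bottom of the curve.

**Question 1. Should the cuvettes pass?**

They should not pass yet. Freezing fibrils already diluted in water can shorten their lags, increasingly with repeated cycles and most at low concentrations, where this decision lies. The rinse was never frozen, so it may look cleaner than it is against accelerated standards.

**Question 2. How large could the error be?**

Fit lag = a − b × log10(concentration), then use apparent/true concentration = 10^(−Δt/b). Here Δt is how much later unfrozen seed rises than an equally concentrated standard. If Δt were 1.5 hours and b were 3 hours, the rinse would read about a third of its true value. Because the shift varies with concentration, one offset cannot correct the curve.

**Question 3. What should the technician do?**

The technician should test a new rinse against water standards freshly diluted from single-use concentrate. The effect is not established for every fibril preparation, so the facility should also compare whole series after zero, one and five cycles, with replicates and unseeded controls, in three independent runs.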